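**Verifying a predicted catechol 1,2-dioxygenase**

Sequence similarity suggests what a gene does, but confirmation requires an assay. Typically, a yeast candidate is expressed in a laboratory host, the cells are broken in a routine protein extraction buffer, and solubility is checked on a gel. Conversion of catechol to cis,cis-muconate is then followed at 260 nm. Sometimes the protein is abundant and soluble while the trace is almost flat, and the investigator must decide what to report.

Before attributing a flat trace to missing iron or a wrong annotation, read the extraction recipe. Roche cOmplete EDTA-free protease inhibitor can strip a yeast catechol 1,2-dioxygenase of roughly 95% of its activity. The absence of EDTA is therefore no assurance of compatibility, and a weak result obtained with this cocktail is inconclusive.

Storage is a second source of false negatives. Liquid nitrogen freezing can inactivate crude and pure enzyme alike, and refrigerated lysate may be only about half as active a day later. The following procedure addresses both problems.

1. **Prepare paired lysates.** Split a fresh pellet and disrupt it cold, near pH 7.5, with cocktail in one half only and EDTA in neither. Desalting an old sample is unreliable because reversibility has not been established.
2. **Measure without delay.** Add unfrozen lysate to about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, and follow 260 nm. Run empty-vector and known-active controls. A control from another species validates the assay but cannot prove the buffer harmless.
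3. **Calculate activity.** After subtracting the empty-vector slope, U/mL equals (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).
4. **Restore the additive.** Treat part of the inhibitor-free lysate with cocktail at the concentration and for the time originally used, then measure again.
5. **Reach a verdict.** Recovery on omission together with loss on addition confirms interference. Report the gene as functional and revisit previous negatives. Persistent inactivity justifies examining iron loading, the tag and other substrates.

If the unprotected protein degrades, screen inhibitors individually, or purify quickly, desalt and hold at 4°C.

These precautions derive from the behaviour of one enzyme. Neither the responsible ingredient nor a safe dose is known, which is why each new candidate needs the paired test.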